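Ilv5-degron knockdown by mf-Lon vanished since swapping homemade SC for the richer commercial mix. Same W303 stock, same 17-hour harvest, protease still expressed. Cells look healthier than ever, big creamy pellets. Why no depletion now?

Your new mix most likely contains more adenine. Degradation by mitochondrial mf-Lon is induced when adenine runs out, and your homemade SC probably reached that point well before 17 hours. About 50 mg/L is enough to keep it off overnight. The creamy pellets are the giveaway: ade2-1 W303 turns pink when it is short of adenine, so yours are apparently still well supplied at harvest. The protease can be expressed normally under those conditions and still leave Ilv5 alone.

Compare the two recipes, allowing for whether they list free adenine or the hemisulfate. Then either return to homemade SC or buy the adenine dropout version of the commercial mix and add back your old amount. If you don't know that amount, start with 19 mg/L, dropping to 10 or 5 if pellets stay creamy. For more control over timing, wash log-phase cells into medium with 1% glucose and 0 to 2 mg/L adenine, and sample hourly to find the new harvest point, probably around four hours.

One overnight experiment should settle it. From a single starter, inoculate the old medium, the new medium, and the old medium topped up to about 100 mg/L adenine, then blot at 17 hours. If extra adenine alone gives a creamy pellet and abolishes the knockdown, you have your answer. If it doesn't, and the old medium still works, use that while you compare the other ingredients. Should mf-Lon be on a plasmid, check that the new mix still selects for it.

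From now on, note pellet colour at each harvest as a free check on induction, and grow a no-protease control in the same medium so that starvation effects aren't attributed to Ilv5 loss. Keep isoleucine and valine in whichever recipe you settle on, since cells depleted of Ilv5 will need both.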